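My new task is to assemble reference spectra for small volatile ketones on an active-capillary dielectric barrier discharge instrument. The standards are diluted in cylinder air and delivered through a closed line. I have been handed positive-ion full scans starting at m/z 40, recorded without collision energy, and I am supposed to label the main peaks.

First I must scan a blank from m/z 10. If 29 dominates over the water clusters, these peaks are probably fragments. That ion, thought to be N₂H⁺, keeps proton transfer going in very dry air, even with NO⁺ present. It releases roughly 320–350 kJ/mol, enough to destroy almost all of a small ketone's MH⁺, so labelling peaks as intact ions or adducts would mislead. Since the mechanism is inferred, I will generate MH⁺ in humidified air, collide it with argon near 20 V, and see whether its products match the dry scans.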